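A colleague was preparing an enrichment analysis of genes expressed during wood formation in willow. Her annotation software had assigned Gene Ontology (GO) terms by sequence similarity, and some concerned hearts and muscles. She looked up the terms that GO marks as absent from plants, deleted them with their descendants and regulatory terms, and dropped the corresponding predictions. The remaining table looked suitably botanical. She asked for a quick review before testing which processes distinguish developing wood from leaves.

Deleting forbidden branches is the usual cleanup, but it also removes real plant biology. Some broad terms were defined around animals, while curators applied their descendants or regulatory terms to plants. Regulation of vasculature development is used for plant genes, although the process it regulates has been restricted to vertebrates. Her filter could therefore erase a function central to wood formation, and the table would give no sign of it.

She should return to the unfiltered predictions and proceed as follows.

1. Collect experimentally supported terms from all green plants. Willow alone would miss common functions.
2. Add terms constrained to occur only in plants, even those without annotations.
3. Add every ancestor, recording which terms introduced it.
4. Flag conflicts with the taxon constraints and read the annotations behind each. Keep real plant processes, even under forbidden ancestors, and effects on other organisms if relevant. Reject apparent computational predictions bearing manual evidence codes, then recompute the ancestors.
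5. Expect valid terms to bring in some animal ancestors. Following only "is a" and "part of" links, or hiding those ancestors in reports, is reasonable but untested.
6. Replace each prediction outside this allowed set with the most specific allowed ancestor on every upward path. There may be several. Save the original and treat the replacements as hypotheses.
7. Justify every experimental annotation lost, and trace surviving animal terms to their sources. Search the excluded terms for valid but unannotated plant functions and restore those needed.

The broad starting collection and the individual review matter most, because they protect the biology she wants to detect. The frequency of conflicts is unmeasured, so she should count them in her release. Better prediction accuracy has not been demonstrated either, and would need testing on held-out experimental annotations. If she wants only a broad summary, the plant GO slim will do.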